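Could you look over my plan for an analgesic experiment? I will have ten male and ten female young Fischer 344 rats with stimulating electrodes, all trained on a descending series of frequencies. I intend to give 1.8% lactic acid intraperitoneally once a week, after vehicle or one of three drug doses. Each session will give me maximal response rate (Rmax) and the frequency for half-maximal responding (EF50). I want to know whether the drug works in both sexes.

Choose the acid concentration by its effect in each sex before giving any drug. In young Fischer 344 rats, 1.8% lowers Rmax in females but not males, even though their baselines look alike. Your drug could seem useless in males simply because they have no deficit. Males show a similar drop at 5.4%, but don't give that to females: limited evidence suggests one injection can nearly abolish their responding, with recovery still incomplete after two weeks. Results differ between labs, so use this pilot to check your own rats.

1. Train to stability. A workable rule is that Rmax and EF50 stay within 15% of their means for five sessions. Save those means as the original baselines.
2. Give a few rats of each sex saline, then 0.9%, then 1.8% acid, at 1 ml/kg on separate days. Record both measures before and after each injection.
3. If a sex shows no clear drop in Rmax, raise its concentration in small steps. Your males may need less than 5.4%.
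4. Before every retest, including in the main experiment, confirm that each rat is back at its original baseline. A before-and-after comparison within one session hides depression left over from last week.
5. Include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, as your positive control. It counters the Rmax drop in both sexes.
6. Report EF50 as well. At 1.8% it rises in males but not consistently in females, so equal Rmax drops need not mean equal pain.

If the pilot finds one concentration that gives similar, partial, reversible depression in both sexes, use it throughout. If it doesn't, I would pick a concentration for each sex that gives about the same Rmax drop. Then analyze the drug separately in males and females, since any gap between them could reflect either sex or acid strength.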